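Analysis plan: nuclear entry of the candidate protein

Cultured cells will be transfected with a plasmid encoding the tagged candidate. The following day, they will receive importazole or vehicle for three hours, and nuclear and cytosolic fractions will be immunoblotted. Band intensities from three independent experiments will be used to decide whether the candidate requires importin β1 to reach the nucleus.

Because expression is transient, importazole may lower the candidate's overall abundance, weakening even the cytosolic band despite blocked import. We will therefore treat a non-nuclear control, matched for tag and promoter, in parallel. After normalising nuclear signal to lamin and cytosolic signal to GAPDH, we will divide the nuclear drug/vehicle ratio by the cytosolic one. Import dependence requires a result reproducibly below one, without similar nuclear loss in the control. Since the decline is not universal and may differ between proteins, we will also blot drug and vehicle whole lysates for both constructs.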